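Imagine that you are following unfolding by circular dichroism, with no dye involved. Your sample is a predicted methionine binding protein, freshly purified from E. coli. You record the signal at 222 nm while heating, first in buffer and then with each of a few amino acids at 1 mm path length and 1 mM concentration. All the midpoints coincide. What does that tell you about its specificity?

It tells you little so far. The protein may have arrived holding the host's methionine, whichever instrument you use. You will object that mass action should stabilise it further anyway. Yet such proteins can look indifferent to millimolar ligand, then shift by around ten degrees once stripped. So dialyse through four buffer changes, with strong stirring, because escaping ligand keeps being recaptured. Then repeat exactly those melts before trying new compounds. We don't know how common this is, so compare your own curves before and after.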